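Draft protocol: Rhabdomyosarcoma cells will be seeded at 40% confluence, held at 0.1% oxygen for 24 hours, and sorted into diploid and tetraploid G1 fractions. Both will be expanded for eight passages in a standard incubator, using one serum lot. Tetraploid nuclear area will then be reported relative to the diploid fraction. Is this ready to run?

Comments: The reference goes through the treatment and is then assumed to stay constant for weeks. Yet an environment can set up changes that only show later. Nematodes reared warm largely fail to form certain gonad granules during a subsequent heat shock, possibly through acclimation, even though other heat responses look normal.

Your diploids could likewise pass the sort and still bear the effects of hypoxia. In one Ewing sarcoma line, such cells acquire nuclei resembling their tetraploid siblings' after six to ten passages, whereas never-hypoxic diploids do not. Your line may differ, but if it behaves similarly, the ratio will sink towards one and conceal real enlargement.

A sort records current DNA content without erasing exposure, so amend the draft first:

1. Sort both fractions from an unexposed culture too, and check all four for purity.
2. Measure their nuclei and the parental line's after sorting and at passages three, six and eight.
3. Normalise to passage-matched, unexposed diploids, checking that they remain stable. A rise in the exposed diploids across independent sorts would support the suspicion.
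4. Confirm each fraction's ploidy by DNA cytometry at passage eight.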